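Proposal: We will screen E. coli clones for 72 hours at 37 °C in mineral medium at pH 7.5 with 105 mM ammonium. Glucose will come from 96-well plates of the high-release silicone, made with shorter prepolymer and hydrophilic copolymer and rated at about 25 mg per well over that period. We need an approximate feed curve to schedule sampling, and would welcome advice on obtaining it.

Review: The customary method is to measure release in a matched buffer, which misleads if the matrix responds to something that only the real medium contains. Your ammonium would be such an ingredient in standard plates, where it halves measurable delivery and makes a buffer estimate about twice too high.

But the error depends on a sensitive formulation, and the one you specify delivers almost the same amount with or without ammonium. An ordinary buffer calibration will serve. Run it in these plates at 37 °C, assaying three separate wells per time point over the 72 hours and weighing for evaporation. Fit both slope and intercept, since this silicone has a sizeable initial burst, and schedule your samples from that line.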